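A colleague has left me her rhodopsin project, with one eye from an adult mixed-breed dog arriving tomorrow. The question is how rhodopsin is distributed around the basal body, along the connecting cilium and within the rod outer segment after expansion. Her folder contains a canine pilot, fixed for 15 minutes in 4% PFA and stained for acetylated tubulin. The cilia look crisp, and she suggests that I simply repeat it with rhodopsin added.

Those crisp cilia tell me nothing about the outer segment membranes. In a briefly fixed dog retina, the cilium survives while the outer segment ruptures and swells, so I could end up mapping rhodopsin across an artifact.

**Tomorrow's eyecup will spend 3 hours in 4% PFA and the next 24 hours in 2% PFA**, before I cut any punches. That costs a day, but should hold the outer segments together better without noticeably sacrificing expansion. Anchoring and gelation follow, and I will keep SDS denaturation at 90 minutes and 95°C.

I want two separate checks. For shape, I will compare rhodopsin and cone arrestin labeling with an unexpanded section from the same eye. For scale, I will divide the cilium's acetylated tubulin width by the mouse reference of 201 nm, expecting roughly 3.8 if dogs share that width.

I cannot assume that every antibody will stay as bright. Should one struggle, I will use the next pair of eyes to try both fixation schedules side by side.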